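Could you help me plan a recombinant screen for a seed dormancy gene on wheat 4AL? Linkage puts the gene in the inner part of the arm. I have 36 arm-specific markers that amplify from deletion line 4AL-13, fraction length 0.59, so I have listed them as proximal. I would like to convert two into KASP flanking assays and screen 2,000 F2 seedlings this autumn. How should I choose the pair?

Recheck that list before ordering assays. Although described as a terminal deletion, 4AL-13 retains a subtelomeric fragment invisible to banding. A marker on that fragment would fill your screen with recombinants far from the gene.

1. Run all 36 markers on 4AL-13 and the whole series of lines with more distal breakpoints, including one just beyond 0.59. Include euploid, nullisomic and telosomic controls.

2. Order the lines so that markers retained by larger deletions are also retained by smaller ones, with as few exceptions as possible. Published fraction lengths can misrepresent both order and content.

3. Keep a marker as proximal only if 4AL-13 and all the less deleted lines carry it. Retest isolated exceptions. Give markers sharing an exception their own bin, placed using the other lines.

4. Check the survivors against the assembly. Distrust those matching 7AS and 7DS, because distal 4AL carries a segment from 7BS.

Then choose two that distinguish your parents and flank the gene on your genetic map, convert them, and start the screen.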